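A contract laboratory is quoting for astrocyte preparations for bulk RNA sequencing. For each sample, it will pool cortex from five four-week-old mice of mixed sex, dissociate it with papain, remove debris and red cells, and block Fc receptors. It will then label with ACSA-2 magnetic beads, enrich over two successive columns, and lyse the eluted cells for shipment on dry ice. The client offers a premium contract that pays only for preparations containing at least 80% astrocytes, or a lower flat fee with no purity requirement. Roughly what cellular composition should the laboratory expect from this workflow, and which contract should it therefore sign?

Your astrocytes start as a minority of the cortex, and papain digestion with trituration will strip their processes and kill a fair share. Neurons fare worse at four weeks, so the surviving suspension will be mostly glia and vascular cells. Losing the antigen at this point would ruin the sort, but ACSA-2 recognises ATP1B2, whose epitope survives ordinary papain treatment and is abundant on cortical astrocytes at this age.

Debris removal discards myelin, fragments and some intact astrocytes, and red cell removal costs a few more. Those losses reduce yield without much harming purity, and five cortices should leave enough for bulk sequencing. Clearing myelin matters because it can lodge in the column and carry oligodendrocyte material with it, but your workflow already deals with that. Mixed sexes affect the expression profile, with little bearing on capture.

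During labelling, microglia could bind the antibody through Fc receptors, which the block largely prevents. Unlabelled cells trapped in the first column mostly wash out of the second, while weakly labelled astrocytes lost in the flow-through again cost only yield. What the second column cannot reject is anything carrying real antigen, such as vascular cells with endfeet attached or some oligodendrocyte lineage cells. What keeps those cells below a fifth of the eluate? Thorough digestion may detach endfeet from vessels, but it will not help if oligodendrocyte lineage cells bind the beads themselves. They are plentiful at four weeks, the loss of neurons increases their share, and none of your steps is aimed at removing them intact.

So the workflow offers no guarantee, though logic alone cannot say that it fails. That part is empirical: ACSA-2 selection from mice this young tends to bring along about one O4-positive cell in every three collected. The estimate rests on little data, and the reason for their capture is not firmly established. You could see it by staining one test sort for O4 and ACSA-2. Depleting with anti-O4 beads first can lift astrocytes to roughly 85%, but that means adding and costing another separation.

Expect around 60% astrocytes, with about a third oligodendrocyte lineage cells and a small remainder of other types. Sign the flat-fee contract for the process as quoted, because most preparations would probably fall short of 80%.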